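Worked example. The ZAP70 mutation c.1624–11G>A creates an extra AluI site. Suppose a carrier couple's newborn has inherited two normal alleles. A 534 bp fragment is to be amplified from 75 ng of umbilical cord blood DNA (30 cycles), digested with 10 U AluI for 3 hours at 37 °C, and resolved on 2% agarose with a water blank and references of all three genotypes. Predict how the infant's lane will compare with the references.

AluI cuts at AGCT. Both alleles give a 534 bp product and are cut at any sites they share, but the mutant product is cut once more, splitting one normal fragment into two shorter pieces. The affected reference therefore shows those pieces in place of that fragment, and the carrier reference shows all three.

Cord blood can contain some maternal cells, and this mother is a carrier, so could she add mutant bands? In a properly collected sample, her cells usually make up well under 1% of the total, and only half of her alleles are mutant. Even at 1%, mutant copies would be about 0.5% of the template, a hundredth of their share in a true carrier. Both alleles amplify with the same primers, so PCR will not enrich them. If the lane holds roughly 300 ng of product, they would contribute only 1–2 ng, split among fragments and effectively invisible on agarose.

The infant's lane will match the homozygous normal reference, lacking the two mutation-specific fragments, and the water blank will be empty.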